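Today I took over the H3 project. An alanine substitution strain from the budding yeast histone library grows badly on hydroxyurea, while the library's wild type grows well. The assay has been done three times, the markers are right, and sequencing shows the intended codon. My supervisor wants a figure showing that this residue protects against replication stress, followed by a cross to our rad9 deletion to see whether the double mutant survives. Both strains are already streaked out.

All three assays used one stock, so they can't separate the substitution from anything else that stock has acquired. It might even be diploid. It would still mate, but the resulting triploid would give many dead spores, which I could mistake for an interaction with rad9. The main job is to remake the mutant, since the sensitivity could disappear or the new strain could be sicker.

1. Before any cross, I'll measure DNA content by flow cytometry next to known haploids and diploids. If the machine is booked, I'll dissect a pilot cross to wild type beside a control cross. Widespread death unrelated to genotype would point to ploidy.
2. For an early look, I'll put the mutant plasmid into a haploid deleted for both H3-H4 loci and remove the covering wild-type plasmid. Normal growth won't settle anything, because extra plasmid copies could hide the defect.
3. For the figure and the cross, I'll integrate the allele. The recipient will be a haploid with one H3-H4 locus intact and the other replaced by a marker different from my cassette's. I'll select the incoming marker, screen for loss of the old one, and confirm by flanking PCR and sequencing. Then I'll cross in the second locus deletion, followed by rad9.
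4. I'll put a wild-type cassette through identical steps, check everything for ploidy, and freeze isolates immediately. Several independent isolates will go on plates with and without hydroxyurea, so that I don't confuse poor general growth with drug sensitivity.
5. I'll score segregation among spores lacking the second locus. If sensitivity recurs in the new isolates and travels with the allele, I can attribute it to the substitution.

I don't know how often these stocks mislead, as the evidence covers only a few mutants. A mismatch wouldn't prove the library wrong or identify the cause, because dosage, background and acquired mutations could each contribute. Meanwhile, my draft legend will read, "The library strain is sensitive to hydroxyurea."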